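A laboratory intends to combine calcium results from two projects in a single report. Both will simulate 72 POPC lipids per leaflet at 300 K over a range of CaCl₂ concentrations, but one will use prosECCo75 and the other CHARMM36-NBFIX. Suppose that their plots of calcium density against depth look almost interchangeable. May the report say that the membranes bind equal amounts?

The plots cannot support that statement. POPC holds much less calcium in direct contact under NBFIX than under prosECCo75, even though the depth distributions resemble each other.

The appropriate comparison is a binding isotherm. Classify an ion as bound whenever any phosphate or carbonyl oxygen is within 0.325 nm of it. The vertical axis is the time-averaged number bound per lipid, here the total for both leaflets divided by 144. The horizontal axis is the calcium concentration well away from the bilayer. The report should present a separate isotherm for each model.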